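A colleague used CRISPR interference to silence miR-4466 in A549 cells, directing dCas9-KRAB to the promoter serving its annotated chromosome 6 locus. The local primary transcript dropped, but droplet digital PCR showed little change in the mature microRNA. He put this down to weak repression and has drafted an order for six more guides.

Trying more guides is the standard response, but it presumes that the targeted locus makes all the RNA. The miR-4466 sequence is also present in transcribed ribosomal repeats, which older genome builds mostly exclude. Digital PCR counts identical molecules together wherever they were made.

Before ordering, he should look up the mature sequence in a telomere-to-telomere assembly and list the matches. He should then remap available nascent RNA reads without discarding ribosomal or multimapping ones, using flanking bases to distinguish sites. For the ribosomal spacer, NET-seq with α-amanitin and rRNA depletion helps to reveal peaks otherwise buried under precursor signal.

None of that proves that the repeats produce mature miR-4466. Incomplete repression or slow turnover could also explain his result. The most informative test is a sequence-confirmed deletion of the annotated hairpin, followed by digital PCR on clones, parental cells and a target-free synthetic RNA pool. Persistence above that blank points to another source, whereas disappearance justifies better guides. Experience across labs is mixed and this microRNA's source is unsettled, so he should check directly.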